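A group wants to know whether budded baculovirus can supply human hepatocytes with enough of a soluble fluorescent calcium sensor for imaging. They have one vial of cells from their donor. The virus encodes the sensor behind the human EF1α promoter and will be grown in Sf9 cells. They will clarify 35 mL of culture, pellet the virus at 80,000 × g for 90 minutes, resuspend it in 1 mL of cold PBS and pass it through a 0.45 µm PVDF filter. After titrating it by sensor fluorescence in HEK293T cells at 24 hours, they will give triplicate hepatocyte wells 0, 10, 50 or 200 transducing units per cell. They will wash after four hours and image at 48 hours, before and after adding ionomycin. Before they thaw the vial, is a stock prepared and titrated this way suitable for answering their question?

With only one vial of hepatocytes, I care most about whether the titre describes working virus. Pelleting at 80,000 × g can damage or clump enveloped particles, and a 0.45 µm filter can remove the clumps. Both losses come before titration, though, so the doses will be based on what survives. Titrating in mammalian cells also tests entry and EF1α-driven expression, which an insect plaque assay would not.

Could the HEK293T cells glow without having been transduced? Any sensor made in the Sf9 culture might accompany the virus and inflate the titre. That would be a serious concern for a membrane protein, which could ride in viral envelopes and vesicles and be concentrated with them. This sensor is soluble, so most released protein will be discarded with the supernatant, and a mammalian promoter should give only limited production in insect cells. A little could be trapped inside particles, but it is unlikely to rival a day of new synthesis. In the hepatocytes, washing at four hours and waiting until 48 makes carried protein a still less plausible source of a cell-wide, ionomycin-responsive signal.

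A transducing unit in HEK293T cells need not equal one in hepatocytes. However, hepatocytes take up baculovirus readily, EF1α is active in them, and the twentyfold dose range allows for a considerable difference. Pelleting removes most of the spent insect medium, while the untreated wells provide a comparison for both toxicity and the hepatocytes' substantial autofluorescence. Ionomycin will reveal sensor that is present but dim at resting calcium. Such dimness could make the titre an underestimate, which would err towards giving more virus.

Quantity also looks reasonable. At, say, 50,000 cells per well, the whole series needs about 40 million units, a plausible yield from 35 mL, and they will know their actual yield before thawing.

I cannot promise that this donor's cells will be bright enough, but I am fairly confident the stock will test that fairly. They should prepare it as described and proceed.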